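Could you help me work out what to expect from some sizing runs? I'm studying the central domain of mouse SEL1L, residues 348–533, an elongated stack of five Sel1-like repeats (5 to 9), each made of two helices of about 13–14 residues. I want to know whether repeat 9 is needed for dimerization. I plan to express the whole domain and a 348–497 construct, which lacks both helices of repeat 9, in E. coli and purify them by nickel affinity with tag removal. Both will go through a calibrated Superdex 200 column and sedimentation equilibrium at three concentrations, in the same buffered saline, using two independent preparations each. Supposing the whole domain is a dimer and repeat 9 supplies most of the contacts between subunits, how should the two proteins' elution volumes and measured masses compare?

At roughly 110 Da per residue, the 186-residue domain is about 20.5 kDa and the 150-residue truncation about 16.5 kDa. Deletion alone therefore lowers the mass by a fifth, whereas deletion plus loss of dimerization lowers it about 2.5-fold.

The column standards are globular, while these proteins are elongated, so both may elute earlier than their masses predict. That error need not cancel, because a dimer and a shortened monomer can have different shapes. However, the monomer would need a Stokes radius roughly 35% larger than that of an equally compact particle to match the dimer, which is unlikely for four folded repeats. Sedimentation equilibrium also measures buoyant mass independently of shape, and the small difference in partial specific volume can be calculated from the sequences.

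The truncation also exposes a face of repeat 8, so it could lose dimerization through unfolding. The cut removes a whole terminal repeat and leaves four stacked ones with their mutual contacts intact, making local fraying more likely than global collapse. Substantial unfolding would tend to show as early or broad elution, aggregation or poor equilibrium fits. A symmetric, late peak with a clean monomer mass would argue against it, and a circular dichroism spectrum could confirm the helical content.

The whole domain should therefore elute first and give an equilibrium mass near 41 kDa, while 348–497 should elute distinctly later and give about 16–17 kDa, rather than the 33 kDa of a retained dimer. On a 24 mL Superdex 200 column, rough positions are 15 and 17 mL, with column-derived masses possibly somewhat high. The masses should change little across the three concentrations, provided these lie well above the full domain's dissociation constant. That pattern would support repeat 9 being needed for dimerization at the concentrations tested.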